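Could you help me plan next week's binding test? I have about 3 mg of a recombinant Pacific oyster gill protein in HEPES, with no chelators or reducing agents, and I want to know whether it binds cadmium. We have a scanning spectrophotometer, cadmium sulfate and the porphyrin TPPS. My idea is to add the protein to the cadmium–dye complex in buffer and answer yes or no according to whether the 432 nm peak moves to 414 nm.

The main change I would make is to include 0.1% SDS. A protein sample can shift where this reagent absorbs, so an absent 414 nm peak in buffer would not justify a "no". The evidence is slight and gives no dependable size for the shift, which is why step 3 measures it with your protein.

1. Prepare mixtures whose final composition is 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH at pH 8.0. Resist starting with less detergent, since lower concentrations can leave more of the shift in place.

2. Include your protein at 0.05 mg/mL in one, water in another and lysozyme at 0.1 mg/mL in a third. Scan each from 400 to 450 nm. A gain at 414 nm over both controls points to cadmium binding.

3. Set up four cuvettes of 2 µM TPPS in buffer without cadmium. Add nothing to the first, your highest protein load to the second, SDS to the third, and both to the fourth. The first pair tells you whether protein changes the position or height of the free-dye peak. The second pair tells you whether SDS corrects that. The reagent responds to oyster protein disulfide isomerase, a confirmed binder, but your protein may differ in both interference and detergent tolerance.

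4. With SDS present, make sure that the cadmium–dye blank still sits at 432 nm and that a known binder, such as EDTA, releases dye.

5. Reserve most of your stock for a measurement with neither dye nor detergent. SDS may unfold the protein and destroy its metal site, and the checks above would not reveal that.

If SDS does not correct the peak, or either control in step 4 fails, go straight to isothermal titration calorimetry or ultrafiltration with ICP-MS. If everything passes, take the scan as your provisional answer and confirm it on the reserved stock.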